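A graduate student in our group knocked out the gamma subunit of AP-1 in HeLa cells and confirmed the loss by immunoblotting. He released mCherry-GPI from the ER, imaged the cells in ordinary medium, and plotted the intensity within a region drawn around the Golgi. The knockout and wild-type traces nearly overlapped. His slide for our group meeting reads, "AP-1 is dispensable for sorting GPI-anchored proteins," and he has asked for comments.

Traces like these arise from everything that removes fluorescence from the region, whether or not the cargo was sorted. Cells lacking AP-1 can unload the Golgi through tubules pulled along microtubules, fast enough to look wild type. So far he has shown only that bulk exit speed is preserved.

He should repeat both genotypes side by side in ordinary medium and in 10 µM nocodazole, present from four hours before release onward. After checking that stacks have scattered and wild-type cells still export, he should follow all marker-defined stacks for two hours and assess arrival separately. Fitting each post-peak trace to F(t) = A·exp(−t/τ) + C gives τ. If τ(knockout)/τ(wild type) reproducibly rises in nocodazole, perhaps from about one to about two, microtubules were probably concealing a defect. That would implicate AP-1 in microtubule-independent export, though it would not quantify its everyday contribution.

He should also inspect carriers in untreated cells, adding a normally segregated cargo such as the cation-dependent mannose 6-phosphate receptor. Excess tubules containing both would suggest failed sorting despite normal speed.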